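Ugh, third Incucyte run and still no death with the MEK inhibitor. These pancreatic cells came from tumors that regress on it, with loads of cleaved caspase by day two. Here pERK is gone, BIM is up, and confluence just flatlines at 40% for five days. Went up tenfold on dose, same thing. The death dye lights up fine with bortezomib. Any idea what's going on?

My best bet is that your culture conditions are keeping the cells alive. The drug is hitting its target and the dye works, so this looks like real arrest. Cells that die in a tumor can merely arrest on plastic, and bortezomib only shows that they can die another way. Serum and rich medium also provide survival support, so BIM can rise without overwhelming BCL-XL and MCL-1.

Go back to the lowest dose that keeps pERK off, and compare your usual serum with 0.5 to 1%, both on plastic and embedded in Matrigel, letting colonies form for two days first. 3D doesn't always restore killing, so this comparison is your check. Give each condition its own vehicle control, drop any added EGF or insulin, and image for 72 to 96 hours. Stain gels intact, since extraction can lose dead cells, and confirm with cleaved caspase-3. If neither change helps, try spheroids in ultra-low attachment plates, a physiological medium such as HPLM, or 1% oxygen.

In the same run, add a BCL-XL inhibitor (about 100 nM A-1331852, or 1 µM navitoclax), alone and with the MEK inhibitor. Rapid death only in the combination would mean the cells are primed but protected. Check pAKT too, and try PI3K inhibition if it rebounds.

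If the regressions were in immunocompetent mice, the killing may also need immune cells, which you could probe by adding TNF and interferon gamma. Should nothing work, culture may have selected for survivors, so try the earliest passage or fresh tumor slices, or reimplant the line to see whether it still regresses.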